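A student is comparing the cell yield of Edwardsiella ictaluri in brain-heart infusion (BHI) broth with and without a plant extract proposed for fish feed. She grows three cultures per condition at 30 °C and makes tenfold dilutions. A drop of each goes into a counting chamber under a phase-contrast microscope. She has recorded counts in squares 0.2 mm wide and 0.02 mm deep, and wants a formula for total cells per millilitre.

The usual approach scales a count by dilution and volume, and its weakness is the assumption that every cell gets registered. To see this, let the culture hold C cells per millilitre. Dilution by a factor D leaves C/D, so a volume V contains CV/D cells on average. If a fraction p is detected, the expected count is N = pCV/D.

On agar, detection requires a cell to found a colony. For E. ictaluri on plain BHI plates, p can fall below one, with patches replacing separate colonies, probably because isolated cells succumb to peroxide. That is when counting plates should contain bovine liver catalase at 100 U/mL.

This student, however, sees the cells directly in a chamber. None has to grow on agar, so that loss cannot occur, and the plate problem gives no grounds for supplementing her broth. She can take p as approximately one and use C = ND/V.

Each square holds 0.2 × 0.2 × 0.02 cubic millimetres, or 8 × 10⁻⁷ mL. She should multiply each culture's mean count per square by its dilution factor, divide by that volume and compare total yields as usual.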